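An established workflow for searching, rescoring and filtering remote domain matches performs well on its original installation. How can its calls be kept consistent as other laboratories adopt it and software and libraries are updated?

Distribute the workflow as a versioned release, with a reference test that every installation must pass.

- Freeze code and dependencies in a container, and archive the matching profiles, structure libraries and thresholds with checksums.
- Include true, false and borderline matches in the test, with expected intermediate scores so that discrepancies can be traced.
- Use bit scores or fix the effective database size (-Z and --domZ in HMMER), since E-values shift as libraries grow.
- Make parsers stop on unexpected formats, and record versions and settings in every output.

Update one component at a time, review changed calls and recalibrate each program's thresholds on known false matches whenever scoring, filters or profiles change. For example, after rescoring on fold-critical residues, HMMER3 probably needs stricter cutoffs than HMMER2's whole-domain mode, as its reported false hits tend to look more significant. Keep old releases available so that laboratories can finish projects on one version, and rerun everything under the same release before pooling results.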